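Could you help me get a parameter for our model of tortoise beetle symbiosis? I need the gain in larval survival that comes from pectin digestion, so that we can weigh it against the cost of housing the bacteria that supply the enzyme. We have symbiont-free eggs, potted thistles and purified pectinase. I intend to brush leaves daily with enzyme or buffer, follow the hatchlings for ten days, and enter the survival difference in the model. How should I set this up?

That difference could credit pectin digestion with survival that comes from eating the enzyme. Your larvae struggle to reach protein inside leaf cells, so even micrograms on the surface may keep some alive, inflating your parameter.

Run buffer, active pectinase, boiled pectinase and serum albumin, with equal protein masses and the same wetting agent throughout. Confirm that boiling abolishes activity and that the active preparation works in the gut.

Budget for both protein controls to be intermediate. If you anticipate 30% survival on buffer and 80% on enzyme, assume 55%. For 80% power at two-sided α = 0.05, survival proportions p₁ and p₂ require n ≈ 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)², or nearly 60 individually housed larvae per group. Recalculate with 45% and 65% before committing eggs.

Give your model the active-minus-boiled difference, with its confidence interval. Albumin minus buffer estimates the separate benefit of eating protein. Evidence for that benefit comes from a single beetle species and diet, so pilot these groups on your thistles first.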